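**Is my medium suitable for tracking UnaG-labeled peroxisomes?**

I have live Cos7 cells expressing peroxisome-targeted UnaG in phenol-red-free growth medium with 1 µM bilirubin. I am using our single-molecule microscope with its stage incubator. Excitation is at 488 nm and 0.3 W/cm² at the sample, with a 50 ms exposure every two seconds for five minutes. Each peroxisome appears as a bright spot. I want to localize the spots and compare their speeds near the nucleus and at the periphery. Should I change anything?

Your medium is suitable, and you can go ahead with ordinary particle tracking.

UnaG does need a special buffer when you make individual molecules blink under sustained 488-nm light at around 300 W/cm². In aerated medium, their bilirubin is then photo-oxidized so rapidly that many flashes are undetectable, and the cells can stop moving. Glucose oxidase and catalase, supplied with bilirubin, slow the switching roughly fivefold and protect the cells.

The deciding detail is your intensity of 0.3 W/cm², which is a thousand times lower. Your whole movie involves only about seven and a half seconds of that light. Each spot also contains many UnaG molecules, so its position does not depend on the photons from a single blink. Stripping out oxygen would add hypoxia and acid production for no useful gain, and peroxisomal metabolism itself uses oxygen.

I would run the experiment this way.

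1. Keep your present medium and bilirubin concentration, and let the dish settle at 37 °C with the CO₂ level that the medium requires.
2. Choose moderately expressing cells with well-separated peroxisomes, and check that no pixels are saturated.
3. Record with your current settings, keeping the light off between exposures and using identical settings for every cell.
4. Correct any stage drift, find the center of each spot and link positions between frames. Inspect some tracks by eye, especially in crowded areas, and shorten the interval if fast organelles are being mislinked.
5. Divide each displacement by the frame interval to obtain speed. Define the perinuclear and peripheral regions by one consistent rule, then summarize each region per cell and repeat on independent cultures.

As with any live-cell movie, confirm that brightness and movement are similar at the beginning and end. Then compare the two regions as you intended.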